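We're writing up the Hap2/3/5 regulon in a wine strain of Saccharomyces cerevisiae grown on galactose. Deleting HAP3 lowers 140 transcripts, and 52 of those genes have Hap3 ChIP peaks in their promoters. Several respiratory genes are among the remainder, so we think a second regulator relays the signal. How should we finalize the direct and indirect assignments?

Those respiratory genes may need no relay. ChIP can miss roughly a third of this complex's occupied sites, especially from 200 bp upstream to 100 bp downstream of transcription starts.

Find motifs across all promoters, covering that window. Treat peak plus motif as likely direct, neither as likely indirect, and motif alone as possibly direct. Other good ChIP data may settle many cases, but a repeated absence leaves the question open.

Test the unresolved genes by UV footprinting, which avoids crosslinking and antibodies:

1. Collect deep, replicated pyrimidine dimer maps (CPD-seq) from irradiated cells and naked DNA, normalized by total dipyrimidine reads.
2. Around each motif, on both strands, calculate cell − naked and log2[max(cell, 10)/max(naked, 10)] per position.
3. Use known sites as positives and several thousand motifs at least 100 bp inside coding regions as negatives. Select positions by information gain and train a random forest, checking cross-validated misses and false positives.
4. Score every motif, and confirm that footprints disappear in your deletion strain, kept out of training.

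A footprint establishes occupancy, though weak ones can escape detection. Mutate the motif to establish regulation.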